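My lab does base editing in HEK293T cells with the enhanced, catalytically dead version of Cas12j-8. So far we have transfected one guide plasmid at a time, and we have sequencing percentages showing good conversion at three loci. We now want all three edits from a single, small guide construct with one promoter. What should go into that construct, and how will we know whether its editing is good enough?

Those percentages arise when usable guides bring the editor to its targets inside cells. Purified Cas12j cannot process arrays without RuvC activity, which makes tRNAs or ribozymes seem essential. Yet in HEK293T cells your editor can use a plain array roughly as well as individual guides, even without a trailing HDV ribozyme. Clone just U6, three repeat-spacer pairs and a terminator. The evidence is narrow, so test this against your three plasmids, singly and pooled, with editor and total guide DNA fixed. Add processing elements only if it reproducibly loses to the pool.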